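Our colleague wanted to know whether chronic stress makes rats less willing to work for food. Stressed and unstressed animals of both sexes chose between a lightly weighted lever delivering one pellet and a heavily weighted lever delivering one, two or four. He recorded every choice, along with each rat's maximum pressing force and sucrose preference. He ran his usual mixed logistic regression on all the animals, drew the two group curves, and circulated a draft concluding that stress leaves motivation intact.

The draft needs to establish whether any rats pressed the heavy lever on every trial. In human grip tasks, such responders can be about three times as frequent among patients as among controls. The human evidence is inconsistent and may not carry over to rats, so he must look in his own records.

A group's mean is p + (1 − p)f, where p is the fraction always choosing heavy and f is the rate among the rest. A larger p lifts the curve most at low reward and scales its slope by 1 − p. Stressed rats could thus look industrious for one pellet while most of them underperform for four. His model assumes normally distributed differences between animals, which may describe a cluster at the ceiling badly.

Before reanalysing, he should write down the following plan, name the primary analysis, and acknowledge that the additions came after his first fit.

1. Plot each rat's proportion of heavy presses against pellet number, flagging always-heavy and always-light animals separately.
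2. Give the frequency of each type per group, and apply Fisher's exact test.
3. Run an identical model with and without flagged rats. Include group, reward, their interaction, sex, and age and facility if these vary, plus intercepts and slopes for each animal.
4. From each run, report group contrasts with confidence intervals at every pellet number and for four minus one.
5. Compare flagged and unflagged rats on sucrose preference and force, accounting for stress group.
6. Examine the link between sucrose preference and choice in both samples.

The counts and paired fits matter most. Removing always-heavy rats automatically pulls down the group that loses more, so disagreement calls for two findings: how often each group chose rigidly, and how the flexible animals differed. Rigid choice need not mean strong motivation, since the lever may simply be too light.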